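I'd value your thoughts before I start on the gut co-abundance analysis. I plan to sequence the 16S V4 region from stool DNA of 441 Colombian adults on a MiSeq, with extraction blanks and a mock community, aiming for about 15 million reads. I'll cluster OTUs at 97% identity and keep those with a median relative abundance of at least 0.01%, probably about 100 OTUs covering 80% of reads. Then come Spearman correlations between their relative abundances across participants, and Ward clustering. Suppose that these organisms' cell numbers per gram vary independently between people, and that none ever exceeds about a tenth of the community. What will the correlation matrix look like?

Converting independent cell numbers to proportions gives every OTU the same denominator, which can create correlations. The size of that effect depends on how much the total varies compared with individual organisms. It becomes serious when one or a few taxa dominate and fluctuate widely. Here about 100 organisms vary independently and none exceeds a tenth of the community, so their fluctuations largely average out.

With 100 similar components, the induced correlation is about −1/99, or −0.01. Uneven abundances would give roughly a few hundredths, slightly negative between abundant OTUs and slightly positive between rare ones, perhaps approaching −0.1 for the very largest pairs. The excluded 20% of reads would matter only if it swung widely as a block, which is unlikely for a pool of many minor taxa. By comparison, the sampling standard deviation of Spearman's coefficient with 441 people is about 0.048.

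Uneven sequencing depth could also link rare OTUs through shared zeros. However, at roughly 34,000 reads per person, even an OTU at the threshold has a median of about three reads, and most have far more, so this effect should be small.

The matrix should therefore show ones on the diagonal and values scattered close to zero elsewhere, with roughly 95% within ±0.1 and extremes near ±0.2. Of the 4,950 pairs, roughly 250 or slightly more will reach an uncorrected p below 0.05. Ward clustering will still return groups, as it always does, but they will be weak and unstable. Strong co-abundance blocks would not be expected from the use of relative abundances under these assumptions.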